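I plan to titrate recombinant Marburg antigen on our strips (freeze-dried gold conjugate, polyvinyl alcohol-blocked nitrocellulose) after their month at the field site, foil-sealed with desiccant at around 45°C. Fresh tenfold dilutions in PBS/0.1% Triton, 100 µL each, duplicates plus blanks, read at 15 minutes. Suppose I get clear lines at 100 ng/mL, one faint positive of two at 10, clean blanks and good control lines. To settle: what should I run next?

One faint positive of two at 10 ng/mL is what a strip near its detection limit gives. Duplicates at tenfold steps only bracket that limit, so reliable detection probably begins somewhere between 10 and 100 ng/mL.

Could the month at 45°C have caused the miss? Dried antibodies generally tolerate that well when kept dry, and these were foil-sealed with desiccant. Good control lines show that the conjugate still releases and flows. In any case, I am titrating the stored strips themselves, so any modest loss is already included in the limit I measure. Heat is no reason to change the plan.

Next, I will run fresh twofold dilutions at 100, 50, 25, 12.5 and 6.25 ng/mL, with about five strips each plus blanks, keeping the same buffer, 100 µL volume and 15-minute read. Strips will be coded and read blind. I will then run 20 at the lowest level that was consistently positive, requiring at least 19 positives and stepping up if it fails. That concentration is the detection limit for recombinant antigen in buffer after field storage.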